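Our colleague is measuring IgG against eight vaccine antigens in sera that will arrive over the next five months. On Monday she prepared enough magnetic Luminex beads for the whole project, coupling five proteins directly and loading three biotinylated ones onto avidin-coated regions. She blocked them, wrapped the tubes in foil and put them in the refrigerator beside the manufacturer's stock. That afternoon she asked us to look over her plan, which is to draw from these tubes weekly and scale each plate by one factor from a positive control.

Refrigerating the batch follows the usual advice for uncoupled beads, but the attached protein now sets the shelf life. Robust antigens may last two months at 4°C. Others drift within weeks, especially biotinylated ones on avidin. Some signals rise while others fall, so her single scaling factor cannot correct them. Coupled beads generally tolerate one freeze-thaw, and she should freeze single-run aliquots today.

1. Suspend each blocked region in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary.
2. Count each region and aliquot it, including spares. Allow about 500 beads per region per well, aiming to read at least 30. A full plate with 25% excess takes 96 × 500 × 1.25 = 60,000 beads per region.
3. Put the aliquots at −80°C immediately, protected from light, leaving one per region at 4°C.
4. After 24 hours, thaw one set and test it beside the refrigerated set, using a triplicate dilution series of positive serum covering all eight antigens. The curves should overlap. The coefficient of variation between conditions (100 × standard deviation / mean) should generally be below 10%, similar to that between replicates. Any antigen that fails should be coupled fresh in smaller batches.
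5. On each assay day, thaw one aliquot per region, resuspend and pool. Do not refreeze leftovers, since repeated cycles are untested.
6. Include freshly thawed control serum on every plate. Chart each antigen within its linear range, and investigate increases as well as decreases. Run any replacement batch alongside the current one.

Her five months fit within the working limit of six months at −80°C and far exceed the one month allowed at 4°C. Those limits reflect one laboratory's practice, and direct evidence for freezing is short-term and confined to viral antigens, so she needs steps 4 and 6 to verify her own panel.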